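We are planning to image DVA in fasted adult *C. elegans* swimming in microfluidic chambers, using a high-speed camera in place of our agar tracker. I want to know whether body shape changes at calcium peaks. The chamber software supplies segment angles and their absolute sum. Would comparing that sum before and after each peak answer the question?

A flat sum would be inconclusive. In fasted adults crawling forward, it hides an average rise in undulation and fall in turning around DVA peaks. That masking isn't established for swimming, so measure both modes and see. Fit principal components to pooled wild-type swimming postures, rebuild the mean-subtracted angles from the first two, and restore the means. Call that undulation and the remainder turning. Sum absolute angles for each and for the original posture. Then average all three around the same peaks during uninterrupted forward swimming, and test the changes across animals.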